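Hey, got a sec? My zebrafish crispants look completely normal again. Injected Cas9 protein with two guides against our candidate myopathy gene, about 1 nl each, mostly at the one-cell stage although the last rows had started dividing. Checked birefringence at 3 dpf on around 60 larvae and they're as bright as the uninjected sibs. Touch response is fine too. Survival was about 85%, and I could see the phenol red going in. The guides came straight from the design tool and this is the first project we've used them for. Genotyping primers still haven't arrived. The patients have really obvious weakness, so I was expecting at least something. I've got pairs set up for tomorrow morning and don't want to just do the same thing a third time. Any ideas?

My first suspect is poor cutting, since neither guide has been validated. Tomorrow I'd do this:

1. Include a tyrosinase guide in a separate group. Pigment loss at 2 dpf confirms your Cas9 and injections without primers. If they stay dark, try fresh Cas9.
2. Make fresh complexes at roughly 5 µM or more, with equimolar Cas9 and total guide, warmed for five minutes at 37 °C. Inject only one-cell embryos, pulling dividers in batches to keep up.
3. Freeze 8 to 12 larvae individually, plus uninjected sibs, including any from the last round. When the primers arrive, sequence both sites. If editing is below about 80%, switch to three or four new guides targeting an essential domain.
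4. Score through 5 dpf and challenge some larvae by swimming them in about 1% methylcellulose, which can expose fragile muscle. Film escape responses too, since weak muscle can have normal birefringence.

If editing is high and they still look normal, check for a second zebrafish paralog and target both. Maternal transcript or protein could also be covering, which may require a stable line and maternal-zygotic mutants.

Tonight, check the patients' genetics and age of onset. A dominant missense variant may need expression of the mutant protein, and late-onset disease may never show in larvae.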